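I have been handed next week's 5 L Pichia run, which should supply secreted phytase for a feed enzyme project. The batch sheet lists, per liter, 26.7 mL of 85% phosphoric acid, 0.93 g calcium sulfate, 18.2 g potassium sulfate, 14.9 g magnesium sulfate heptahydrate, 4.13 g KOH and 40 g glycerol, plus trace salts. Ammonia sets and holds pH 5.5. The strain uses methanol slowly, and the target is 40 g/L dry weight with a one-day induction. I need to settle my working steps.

Ammonia is my only nitrogen source, so I first want to know how much will be in the vessel at inoculation. That depends on the acid it has to neutralize. When these salts are cut to one fifth, only about 70 mM ammonium goes in, and proteolysis can wipe out a secreted product with little warning. In such a medium I would include about 5 g/L ammonium chloride from the beginning.

My sheet, though, calls for 26.7 mL of acid per liter, which is the full-strength recipe. That is about 390 mM, and the KOH is about 74 mM. Starting ammonium is roughly 1.1 times the acid minus the KOH, or about 350 mM. This matches the nitrogen in some 60 g/L of dry cells, comfortably above my target even before the controller adds any more. I have no reason to supplement, so I will follow the sheet.

1. I will calibrate the pH probe, then sterilize the salts and glycerol in the vessel.
2. Once it has cooled, I will bring it to pH 5.5 with ammonia, add filter-sterilized trace salts and calibrate the oxygen probe. Some cloudiness is normal in this medium.
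3. I will inoculate and grow the batch at 30 °C, keeping dissolved oxygen above 20%.
4. When the oxygen spike shows that the glycerol is gone, I will feed glycerol at a limiting rate until the biomass is near the target.
5. I will save a preinduction sample, stop the glycerol and start methanol gently, since a slow strain is easy to overfeed.
6. I will take the usual samples for dry weight, phytase activity and a reducing gel.
7. After a day of induction, I will chill the broth, spin out the cells, filter the supernatant and record the yield of intact enzyme.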